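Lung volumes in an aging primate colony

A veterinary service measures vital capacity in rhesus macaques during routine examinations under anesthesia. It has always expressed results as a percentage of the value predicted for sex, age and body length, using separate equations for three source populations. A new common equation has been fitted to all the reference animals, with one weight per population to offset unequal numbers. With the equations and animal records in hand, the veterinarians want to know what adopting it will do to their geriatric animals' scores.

Reference data usually come from whichever healthy animals are available. A long-established colony supplies most of the old ones, while newer colonies supply mainly young adults. One weight per population equalizes the totals but leaves this age imbalance in place. If the population with the largest lungs dominates old age, a common curve can absorb the changing mix and understate decline.

One might expect the common prediction at least to fall between the separate ones. However, refitting estimates the age and size terms afresh, and the result can exceed every earlier prediction, especially near the ends of the data.

The essential first step is therefore to calculate all the predictions over the ages and body lengths actually examined, separately for each sex. Plot them and locate any crossings. Then convert each animal's score by multiplying its old percentage by the old prediction and dividing by the new prediction. Where the common curve lies above all the others, even animals from the population with the largest lungs lose points. A geriatric group's mean may fall while that of its younger relatives rises.

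Next, compare slopes. For predicted volume P, the yearly percentage decline is 100 × [P(age) − P(age + 1)] / P(age). If the common curve declines more slowly, an animal tracking its own population's curve will appear to be developing lung disease.

To look for the cause, tabulate weight × count for each population in each age band, and divide by the band's total. A trend in these shares warns that origin and age are confounded, although it does not prove that this produced a crossing.

Finally, repeat the scoring with a fixed average of the three original equations, and present both versions if conclusions differ. Very old reference animals are usually scarce, so check their numbers before treating either curve as normal aging.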